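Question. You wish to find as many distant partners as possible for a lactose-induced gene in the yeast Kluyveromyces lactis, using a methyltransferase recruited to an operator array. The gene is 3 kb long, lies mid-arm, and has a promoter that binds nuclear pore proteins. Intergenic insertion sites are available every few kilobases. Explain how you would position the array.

Model answer. The region of interest is fastened to a structure, while the method relies on a probe moving about and touching things. A probe close to a fastening probably explores less space and accumulates fewer encounters.

An array beside this promoter would be held near the pore, so it might make a well-connected gene seem solitary. In Saccharomyces cerevisiae, arrays within about 3 kb of a pore site detect several-fold to over tenfold fewer distant contacts than arrays at 6–9 kb. In K. lactis, this is only a suspicion.

I would start 7–9 kb from the promoter's attachment, avoiding other pore-bound sites, and build a second strain at 2–3 kb. Both would be induced identically and compared with a no-array control. If the effect carries over, local marking should be similar, but the outer array should reveal many more distant partners, and I would use that one for discovery.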